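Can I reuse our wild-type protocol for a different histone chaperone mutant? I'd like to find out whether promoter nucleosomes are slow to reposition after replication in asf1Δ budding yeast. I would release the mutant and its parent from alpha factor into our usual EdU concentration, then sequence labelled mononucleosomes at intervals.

Test the label first. In another assembly mutant, cac1Δ, EdU that suits wild type may provoke the checkpoint and severely disrupt replication. That isn't established for asf1Δ, but similar stress could pass for slow repositioning.

Release parent and mutant with and without your dose, follow DNA content by flow cytometry and ideally blot for Rad53 phosphorylation. An equal delay without label points to the strain or synchronization. If EdU disturbs either strain, reduce exposure and retest, or switch both to isotope labelling. If neither is affected, reuse your protocol.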